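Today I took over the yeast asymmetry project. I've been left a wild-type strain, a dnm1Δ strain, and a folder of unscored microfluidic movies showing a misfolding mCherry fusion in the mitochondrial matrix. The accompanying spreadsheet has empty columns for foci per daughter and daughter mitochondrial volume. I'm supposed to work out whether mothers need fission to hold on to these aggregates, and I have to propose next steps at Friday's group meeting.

What else changes when Dnm1 goes? Fusion carries on, making nets that gather aggregates, so retention could look normal or even improved. My volume column can't correct for such patchy cargo. I need tubules without fission, so I'll delete FZO1 in the dnm1Δ strain and compare that with wild type. I'll also build dnm1Δ mgm1Δ, whose matrix is probably discontinuous, to examine leftover clustering through the matrix. The single mutant becomes my shape control. Slower clustering and more daughters with aggregates would support remodeling, though I'll have removed fusion too.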